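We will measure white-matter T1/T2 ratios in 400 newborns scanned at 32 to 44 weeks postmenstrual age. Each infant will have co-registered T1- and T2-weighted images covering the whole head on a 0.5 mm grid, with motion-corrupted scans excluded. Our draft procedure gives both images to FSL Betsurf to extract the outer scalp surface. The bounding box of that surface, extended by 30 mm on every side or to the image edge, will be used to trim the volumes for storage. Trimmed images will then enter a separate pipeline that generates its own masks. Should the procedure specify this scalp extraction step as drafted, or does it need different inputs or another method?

The obvious objection is that Betsurf rests on adult assumptions. Newborns have thin skulls and scalps, open fontanelles and different tissue contrast, and a head at 32 weeks is far smaller than an adult template. Its surfaces may well be anatomically inaccurate in this cohort. The issue is whether that inaccuracy can reach the white-matter measurement.

Only the outer scalp surface is used, and the boundary between head and air is the least dependent on maturation. That surface is then reduced to six extreme coordinates, so local dents and confusion between skull layers are mostly irrelevant. Each face of the box is moved outward by 30 mm, or 60 voxels. Even a surface that collapsed onto the brain would leave the entire brain comfortably enclosed. Losing white matter would require an inward error exceeding 30 mm across a whole side of a head only about 80 to 120 mm across, far beyond the errors expected from thin tissues. An outward error merely saves less storage.

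The inputs are appropriate. Betsurf is designed to use paired T1- and T2-weighted images, and these are co-registered, cover the whole head and have been screened for motion. Stopping at the image edge removes nothing that was acquired on that side.

Nor is there a credible route to an age-dependent bias in the ratio. Trimming leaves the retained intensities unchanged, and the fixed margin is proportionally most generous for the smallest infants. The downstream pipeline generates its own masks, so it inherits no tissue boundary from this step. A dedicated neonatal method would give a somewhat different box around the same brain voxels.

Specify the scalp extraction step as drafted, with both images as inputs. I am confident that it is adequate for trimming with this margin.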